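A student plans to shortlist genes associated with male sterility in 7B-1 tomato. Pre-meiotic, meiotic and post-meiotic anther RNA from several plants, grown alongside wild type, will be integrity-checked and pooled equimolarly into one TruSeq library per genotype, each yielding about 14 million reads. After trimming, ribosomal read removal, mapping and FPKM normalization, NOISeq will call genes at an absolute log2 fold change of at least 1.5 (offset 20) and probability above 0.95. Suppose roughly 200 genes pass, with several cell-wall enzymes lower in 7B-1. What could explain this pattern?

Each transcript starts in a particular anther cell at a particular stage. Extraction mixes it with RNA from all other cells, so its share falls either when its cells express less or when those cells are scarce or delayed. A defective tapetum or fewer developing microspores could therefore lower several wall-enzyme transcripts together. That would be a real abundance difference, although not necessarily repression within each cell.

Pooling then dilutes stage-specific transcripts roughly threefold in both genotypes, which tends to hide brief changes. An unusual plant or mismatched stage could create some hits, and NOISeq cannot detect this because, with one library each, its probability reflects only simulated technical noise. However, the threshold demands at least a 2.8-fold difference, and averaging several plants grown together makes this an unlikely source of the whole pattern.

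Next, the transcript could be lost through degradation, selection, amplification or mapping. Integrity checks limit the first, while length and sequence biases largely cancel when the same gene is compared between similarly prepared libraries. Ribosomal reads are removed before normalization. At 14 million reads, a gene with 200 counts has roughly 7% counting error, and the offset suppresses inflated ratios from weak genes. These effects are far smaller than the cutoff.

The likeliest explanation is genuinely lower abundance of these transcripts in 7B-1 anthers, reflecting disturbed tapetal or microspore development and the associated wall remodelling. The list is a reasonable shortlist. Stage-specific qPCR on independent plants and anther sections would confirm candidates and help separate reduced expression from altered cell composition.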